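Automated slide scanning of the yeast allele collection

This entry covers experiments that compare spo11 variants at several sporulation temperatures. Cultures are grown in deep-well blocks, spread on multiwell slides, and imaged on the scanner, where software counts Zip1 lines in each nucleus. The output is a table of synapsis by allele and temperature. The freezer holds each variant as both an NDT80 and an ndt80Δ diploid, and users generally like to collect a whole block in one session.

1. Thaw the NDT80 set. Holding ndt80Δ cultures for one late collection lets some severe variants approach wild-type frequencies of nuclei with synapsis while others hardly change. This can reorder the table even when control wells look normal.
2. Keep each block at a steady temperature, because many variants are cold sensitive.
3. Pilot every combination of allele and temperature, then collect at its peak of Red1 staining and synapsis. Cold cultures can take about twice as long as warm ones.
4. Have the software select nuclei in the Red1 channel. This matches stages without lengthening prophase.
5. Acquire at least 100 selected nuclei per sample. If yield is low, add fields, since arresting cells would change the phenotype.
6. Call two or more Zip1 lines partial and lines throughout full. Call a single line negative, because polycomplexes can look linear.
7. Export (partial + full) / Red1-positive nuclei and full / (partial + full). Check adjacent collections to exclude timing effects.

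The bias is known from long, cold arrest in a slow background. Before trusting brief arrest in SK1, test it beside NDT80 cultures.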